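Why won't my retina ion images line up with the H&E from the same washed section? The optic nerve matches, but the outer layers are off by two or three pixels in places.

Most likely the retina shifted locally during matrix removal and staining, since its outer layers detach easily while the nerve stays put. Overlay the H&E on your pre-MALDI scan to check.

1. If the tissue changed shape, register to the earlier scan, then warp the H&E using landmarks along the layers. Next time, use polylysine slides and gentler washes.
2. If the shape matches but the error grows away from the nerve, suspect rotation or scaling. Use an affine fit with at least six widely spaced landmarks, ideally ablation marks.
3. If only some ions spill outwards, suspect delocalisation, and spray drier or sublime.

In future, scan the ablation marks before removing the matrix. Where the mismatch persists, assign layers using known marker ions, as three pixels can span a whole layer.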